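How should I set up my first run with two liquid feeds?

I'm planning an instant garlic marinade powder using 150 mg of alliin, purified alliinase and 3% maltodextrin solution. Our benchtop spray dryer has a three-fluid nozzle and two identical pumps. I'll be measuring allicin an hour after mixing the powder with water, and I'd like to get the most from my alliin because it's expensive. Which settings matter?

Put the alliin on the inner line and the alliinase on the outer line. Use 15 mg of enzyme for your 150 mg of alliin and set both pumps to 2.5 mL/min. You can then expect the full yield, about 0.46 mg of allicin per mg of alliin.

Hiding the enzyme inside sounds sensible, but under these conditions you'd get over a fifth less. You lose usable alliin that way, so adding enzyme to the marinade won't rescue it. Keep the enzyme outside, and dry at a 120 °C inlet with the outlet no warmer than 50 °C.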